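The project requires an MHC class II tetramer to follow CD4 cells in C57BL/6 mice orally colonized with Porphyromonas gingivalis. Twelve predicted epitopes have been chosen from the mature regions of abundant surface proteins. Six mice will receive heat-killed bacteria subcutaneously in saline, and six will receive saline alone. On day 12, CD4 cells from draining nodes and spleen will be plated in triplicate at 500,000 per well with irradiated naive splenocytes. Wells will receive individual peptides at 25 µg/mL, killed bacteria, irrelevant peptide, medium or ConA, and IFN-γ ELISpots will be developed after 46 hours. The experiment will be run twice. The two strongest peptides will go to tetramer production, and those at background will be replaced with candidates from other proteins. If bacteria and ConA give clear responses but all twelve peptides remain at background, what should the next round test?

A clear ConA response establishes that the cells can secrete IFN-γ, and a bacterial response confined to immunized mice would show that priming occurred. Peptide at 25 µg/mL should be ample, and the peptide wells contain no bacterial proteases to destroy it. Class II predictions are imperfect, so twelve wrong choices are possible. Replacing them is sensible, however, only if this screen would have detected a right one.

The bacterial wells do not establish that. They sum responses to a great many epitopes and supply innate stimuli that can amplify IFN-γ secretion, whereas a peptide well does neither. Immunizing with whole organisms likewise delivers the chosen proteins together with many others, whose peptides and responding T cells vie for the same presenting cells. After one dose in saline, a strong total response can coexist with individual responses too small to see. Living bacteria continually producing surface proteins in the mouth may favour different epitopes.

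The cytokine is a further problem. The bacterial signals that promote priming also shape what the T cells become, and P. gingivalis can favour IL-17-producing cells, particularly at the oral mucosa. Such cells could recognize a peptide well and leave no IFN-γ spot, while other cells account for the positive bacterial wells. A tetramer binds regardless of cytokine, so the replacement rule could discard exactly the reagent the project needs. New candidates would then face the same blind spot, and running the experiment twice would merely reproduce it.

Of these two problems, the cytokine needs only a parallel IL-17A plate. Scarcity of responders requires different priming, since colonization would also spread the response over the whole organism. Giving a candidate as a peptide in adjuvant removes that competition and lets its T cells expand. The bacteria can then serve as the recall antigen, revealing whether those cells recognize something naturally processed from P. gingivalis.

The next round should test the same twelve candidates in that direction, with one peptide per small group so that a bacterial response can be assigned to it. The formulation is empirical, and 100 µg of peptide plus 25 µg of LPS in incomplete Freund's adjuvant is a workable subcutaneous dose. CD4 cells taken on day 12 should meet peptide and killed bacteria in separate wells. Both responses, corrected for medium background, must exceed those from adjuvant-only mice, which also accounts for innate stimulation by the bacteria.

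Up to two passing candidates should become tetramers, to be confirmed by staining after oral colonization. Many may still fail, but other proteins are warranted only once these twelve have had this more sensitive test.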